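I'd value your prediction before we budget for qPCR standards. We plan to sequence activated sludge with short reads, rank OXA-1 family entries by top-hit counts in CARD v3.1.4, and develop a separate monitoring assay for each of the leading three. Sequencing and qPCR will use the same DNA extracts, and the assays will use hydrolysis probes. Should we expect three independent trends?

Extraction bias often spoils the move from sequencing to qPCR, but sharing extracts removes that difference.

The weak point is the step from three ranked labels to three physical targets. When references duplicate one another over part of their length, reads from one source are dealt out among them, so several high places in a ranking can belong to the same molecule.

If your sludge carries OXA-4, your leaders may include OXA-33 and OXA-140, which in that release are simply shorter records of it. Neither has any sequence that OXA-4 lacks. Assays designed from them would amplify the same gene, and you might interpret their matching trends as two genes spreading together.

Decide how many targets exist before ordering anything. Align the leaders with the entire family and replace each contained entry with its full-length allele, even if that allele ranks poorly. Those two would become one candidate, OXA-4, and ordering OXA-1 as the typical member would ignore that evidence. Confirm the complete gene by assembling each sample, and map reads back to check for real minority variants. Budget for separate assays only where sequence differences are supported.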